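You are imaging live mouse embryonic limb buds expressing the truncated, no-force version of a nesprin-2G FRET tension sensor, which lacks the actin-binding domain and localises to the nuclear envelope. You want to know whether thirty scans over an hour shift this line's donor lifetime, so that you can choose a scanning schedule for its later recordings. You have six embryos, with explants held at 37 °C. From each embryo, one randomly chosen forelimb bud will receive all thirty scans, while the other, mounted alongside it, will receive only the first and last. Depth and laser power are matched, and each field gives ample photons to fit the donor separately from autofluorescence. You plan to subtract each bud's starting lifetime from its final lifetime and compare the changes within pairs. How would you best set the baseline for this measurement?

A sensor that cannot be pulled on by actin can still change its lifetime under the laser. Bleaching the acceptor removes a route for energy transfer and lengthens the donor lifetime, while photochemical changes in the donor or damage to the cell could move it either way. Those effects are what I am trying to detect, so my baseline should come before they accumulate. Each bud's first scan is the earliest reading I can get.

An hour in culture could also shift the lifetime, since fluorescent proteins respond to pH, temperature and the refractive index around them. But the partner bud comes from the same embryo and spends the same hour alongside it at 37 °C, so shared drift drops out when I compare their changes. Random assignment guards against my favouring the healthier bud, and depth and power are matched. Autofluorescence that bleaches during scanning could imitate a lifetime shift, but I have enough photons to fit it separately.

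Does the comparison bud stay sufficiently unexposed? Scanning is confined to its neighbour's field, so scattered light should be a tiny fraction of the direct dose, and any reactive products formed in the medium will be short-lived or greatly diluted. Its own two scans are matched by two in the other bud. Strictly, then, I am measuring the effect of twenty-eight additional scans, which suits my decision, because any time course needs at least a first and a last.

A donor-only line would help me calculate absolute FRET efficiency or explain a shift, but I need neither to choose a schedule for this same line. I am confident the comparison is fair, although how small a shift six pairs can resolve will depend on their scatter.

I will keep the plan as it stands, using each bud's first scan as its baseline and its partner's change as the measure of drift. I will calculate the mean of the six paired differences, with its confidence interval, and choose the schedule from that.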